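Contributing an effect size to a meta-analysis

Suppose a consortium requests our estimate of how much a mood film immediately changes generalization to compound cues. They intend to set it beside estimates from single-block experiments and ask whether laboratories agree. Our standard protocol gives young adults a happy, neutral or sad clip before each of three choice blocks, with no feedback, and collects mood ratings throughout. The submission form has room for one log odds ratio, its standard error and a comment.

1. Start from trial-level choices with their block labels. In this task, the films' effect on adults' choices declines across blocks. A whole-session estimate is roughly a third to a half below the initial effect, so submitting it would create an apparent disagreement with single-block laboratories.

2. Do not accept steady mood ratings as grounds for pooling. Each clip continues to shift the ratings even as the choice effect recedes.

3. Code happy, neutral and sad as 1, 0 and −1, and the blocks as 0, 1 and 2. Putting zero at the first block makes the group coefficient refer to the period the consortium wants.

4. Fit a mixed-effects logistic regression with group, block, their interaction and participant random effects. Estimate the change from our own data, because the usual rate of decline is too uncertain to serve as a correction factor.

5. Plot the group differences in each block and attach the plot, so that the recipients can see how long the effect lasts.

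6. Enter the group coefficient and its standard error on the form. Label it as the first-block effect per step from neutral, and put the interaction in the comment.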